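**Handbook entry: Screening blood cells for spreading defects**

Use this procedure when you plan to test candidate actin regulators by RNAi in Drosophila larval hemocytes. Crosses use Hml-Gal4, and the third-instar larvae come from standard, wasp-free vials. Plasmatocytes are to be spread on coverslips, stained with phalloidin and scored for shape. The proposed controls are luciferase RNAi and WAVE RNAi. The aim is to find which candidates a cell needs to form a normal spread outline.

The cells being scored are plasmatocytes, which lose their normal shape after WAVE or Arp2/3 knockdown. Those controls mislead in wasp-induced lamellocytes, which look normal after either knockdown and call for frl, Rac2 or Cdc42 RNAi, driven by default with Tep4-Gal4. For plasmatocytes, the usual design is right.

1. Cross Hml-Gal4 to the candidate, luciferase and WAVE RNAi lines at 25°C. This driver expresses in the cells you will measure.
2. Bleed wandering larvae into Schneider's medium with 10% FBS, which keeps the cells healthy while they attach.
3. Spread them for one hour on concanavalin A-coated coverslips, so that they flatten and extend lamellipodia.
4. Fix for 15 minutes in 4% paraformaldehyde, permeabilize briefly and stain with phalloidin to reveal the cell edge.
5. Calculate circularity as 4π × area/perimeter² across three biological replicates, because it puts a number on irregular outlines.
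6. Score each candidate against luciferase RNAi, and take deformed cells in the WAVE sample as your evidence that the screen is working.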